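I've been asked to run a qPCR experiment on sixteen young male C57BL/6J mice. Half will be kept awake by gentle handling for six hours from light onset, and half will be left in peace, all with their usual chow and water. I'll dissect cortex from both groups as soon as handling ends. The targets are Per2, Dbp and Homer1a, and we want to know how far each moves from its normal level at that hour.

Do I need to do anything about food? Young, singly housed males of this strain can finish this protocol about 5% lighter than usual while eating little extra. That comes from one lab, and results differ elsewhere, with intake sometimes more than doubling. If I wanted to blame a liver or blood change on lost sleep itself, I would measure intake and weight first. Extra eating would call for matched intake or no food in either group, and falling weight would have me trying sleeping controls fasted to the same loss.

But my targets are Per2, Dbp and Homer1a, in cortex, at the end of the six hours. Like Per1 and Cry1, they respond similarly whether or not food is available. The energy cost of being awake could still contribute, but I'm only reporting how far they move, and extra feeding groups aren't needed for that.

The chow stays in. I'll alternate between groups during dissection to keep collection times matched, normalize to stable reference genes, and report fold changes against the undisturbed mice.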